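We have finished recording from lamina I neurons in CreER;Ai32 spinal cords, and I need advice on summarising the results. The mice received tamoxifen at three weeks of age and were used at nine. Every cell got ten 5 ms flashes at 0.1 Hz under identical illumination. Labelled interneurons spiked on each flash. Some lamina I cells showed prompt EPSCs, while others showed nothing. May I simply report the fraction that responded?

Yes, report that fraction. Silent targets mislead when light fails to fire the presynaptic population, as can happen a week after tamoxifen or during fast trains. Your mice had six weeks to express opsin, and the interneurons fired under the very stimulus used for mapping.

Apply one detection threshold to all recordings, divide responders by cells tested, and show the values for each mouse. Describe the remainder as having no detectable input in this preparation. There is no reason to repeat the experiment with a longer wait.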